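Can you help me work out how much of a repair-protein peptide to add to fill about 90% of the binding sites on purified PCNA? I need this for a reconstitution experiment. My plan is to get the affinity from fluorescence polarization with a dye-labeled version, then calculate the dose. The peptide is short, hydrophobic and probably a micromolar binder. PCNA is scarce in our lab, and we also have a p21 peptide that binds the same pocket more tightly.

Choose the tracer by how well it behaves, even if that means labeling p21 instead of your own peptide. Your dose rests on the affinity, and a weak tracer will not approach saturation without a lot of PCNA. Hands-on experience also shows that adding a dye can render a peptide insoluble.

1. If you already own your labeled peptide, compare its fluorescence in assay buffer before and after spinning. Titrate the supernatant with active PCNA and compete with unlabeled peptide, including tracer-only and nonbinding controls. Keep it if it stays dissolved and the signal saturates and reverses.

2. Otherwise, label the p21 peptide and verify that it remains soluble.

3. Measure its dissociation constant (Kd) by titrating 0 to 4 µM PCNA sites into 0.1 µM tracer, counting three sites per ring. These amounts suit a Kd near 0.4 µM, so scale down for a tighter tracer.

4. Combine tracer with enough PCNA for half-maximal binding, about 0.4 µM sites at that Kd. Add 0 to 40 µM of your peptide, unlabeled.

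5. Require a sigmoidal fall in polarization with your peptide and none with a nonbinder. The substitution has been demonstrated for Mif2 and Ame1 on Mtw1-Nnf1, and this step validates it for your pair. Keep your peptide as the positive control in later runs.

6. Fit a competition model using the tracer's Kd and the total concentrations to obtain your peptide's dissociation constant, Ki. The curve's midpoint is not itself Ki.

7. For 90% occupancy without other competitors, calculate total peptide = 9 × Ki + 0.9 × total site concentration.

The affinity is approximate, and calorimetry can indicate several-fold weaker binding. If the exact occupancy matters, measure your peptide by calorimetry. If you only need the sites nearly full, use several times the calculated dose, within the peptide's solubility.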